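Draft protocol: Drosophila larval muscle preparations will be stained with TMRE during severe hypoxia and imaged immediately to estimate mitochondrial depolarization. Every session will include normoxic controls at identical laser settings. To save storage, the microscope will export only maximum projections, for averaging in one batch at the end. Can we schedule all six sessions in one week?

Comments: Drift between days is covered by the controls in each session.

The schedule, however, commits us to a summary favoring bright objects before anyone has seen what they are. If treatment generates another stained structure, that summary exaggerates it and discards the information needed to remove it.

In hypoxic C. elegans muscle, TMRE labels mitochondrial protein aggregates, for reasons not understood. Flies may differ, but similar puncta could mask depolarization in all six datasets. Allow a pause after the first session:

1. Save full, unsaturated stacks and look for puncta. Skip exclusion if there are none.
2. Otherwise, remove them from permissive mitochondrial masks in single slices, with a margin of one resolution width.
3. Check that FCCP collapses the retained signal, and test the detector against an aggregate reporter if available.
4. Fix the settings and run the remaining sessions, reporting each larva's background-subtracted median relative to controls, with puncta counted separately.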